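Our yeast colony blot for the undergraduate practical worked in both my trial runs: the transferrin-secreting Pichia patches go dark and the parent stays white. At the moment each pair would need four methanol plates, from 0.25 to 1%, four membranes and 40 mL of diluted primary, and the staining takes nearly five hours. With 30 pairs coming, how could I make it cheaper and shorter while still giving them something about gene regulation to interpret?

Give each pair one small membrane's worth of staining, and compare carbon sources instead of methanol doses. Assuming the promoter is AOX1, 0.25 to 1% methanol probably looks much the same throughout, whereas glucose, methanol, and glucose plus methanol let students discover that repression overrides induction.

Use 2% glucose, 0.5% methanol and both together. Simply leaving out methanol isn't a dependable "off" condition: on buffered complex agar a strong secretor can still stain fully, probably because a little expression without a repressing carbon source is enough to saturate the blot.

Each pair gets three strips of about 1 by 3 cm, labeled in pencil, each covering one producer patch and one parent patch. Six pairs can share a 90 mm plate, so the class needs 15 plates instead of 120. Box the glucose-only plates separately to keep methanol vapor out, and use light inocula with no more than overnight incubation, since the mixed plate will induce once its glucose is gone.

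Stain each pair's strips together in 4 to 5 mL of primary in a small dish or tube on a rocker. That takes the class from 1.2 L to about 150 mL at your present dilution.

For timing, try 5 minutes to rinse off cells, 15 to block, 30 in primary, three 3-minute washes, 30 in secondary, three more washes and 10 in substrate. That comes to just under two hours. If the signal is weak, double the primary concentration, which still uses only a quarter of the original antibody. An enzyme-conjugated anti-transferrin saves another 40 minutes and is worth buying if the session is tight. If you have two short sessions, rinse and dry the strips in the first and stain in the second.

Have students predict the pattern and photograph the patches before rinsing, so they can see that the glucose patches grew well yet secreted little. Then ask what the parent controls for, why a yeast would ignore methanol when glucose is available, and whether a protein blot proves that control is transcriptional.

Run the exact shortened version once beforehand, checking especially that the glucose and mixed strips stay pale, and keep the full set for any pair whose blot fails.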